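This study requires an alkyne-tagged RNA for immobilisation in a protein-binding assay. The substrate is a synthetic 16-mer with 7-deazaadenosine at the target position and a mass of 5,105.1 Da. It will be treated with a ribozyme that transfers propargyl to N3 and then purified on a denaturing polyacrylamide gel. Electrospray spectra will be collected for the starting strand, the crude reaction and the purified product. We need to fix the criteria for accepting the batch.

Use ordinary propargyl addition, +38.02 Da, as the acceptance criterion both before and after purification.

A different target would be needed if the acceptor were natural adenosine. There, N3 propargylation lets water open the six-membered ring to a formamide (+56.03 Da), which deformylates, so gel-purified material reads +28.03 Da. Our acceptor is 7-deazaadenosine, whose propargyl adduct stays at +38 Da. No correction applies, and the analysis will proceed as follows.

1. We will measure the starting strand and confirm its mass of 5,105.1 Da. This reference already includes the deaza substitution, which makes the strand about 1 Da lighter than its natural counterpart. Calculated and observed values will use the same mass convention.

2. We will add one propargyl group to obtain a target of about 5,143.1 Da. The tolerance will be set beforehand from the instrument's performance on an oligonucleotide of similar size.

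3. We will deconvolute the crude and purified spectra with identical settings. The product should have the same mass in both. Signal at the starting mass will be assigned to unreacted RNA, and satellites about 22 Da higher to sodium adducts. Because potassium also adds about 38 Da, all samples will be desalted alike and compared with the untreated control.

4. We will subject a small portion of product to a copper-catalysed click reaction with biotin azide. It will be run on a gel beside unclicked product and starting RNA given the same click treatment. Only the clicked, propargylated RNA should shift.

5. We will accept the batch if its main species matches the target and the gel shift confirms the alkyne. If starting material dominates, we will repeat the labelling. Any other major species will be investigated before the RNA is used in the binding assay.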